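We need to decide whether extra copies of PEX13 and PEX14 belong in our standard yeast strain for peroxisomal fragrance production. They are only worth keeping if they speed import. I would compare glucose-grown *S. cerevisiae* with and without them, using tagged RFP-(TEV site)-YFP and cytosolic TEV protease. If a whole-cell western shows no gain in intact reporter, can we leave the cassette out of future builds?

Unchanged bands wouldn't justify that. Even tags with clearly different import can look equally cleaved. Nobody has pinned down why, and the observation covers a single reporter without densitometry, but you risk rejecting a useful cassette.

Compare the strains by confocal microscopy across zero, low, intermediate and high protease. Divide peroxisomal RFP brightness by cytosolic RFP brightness. Faster import raises this value, because more RFP gets inside before losing its tag and then stays there.

Next, remove protease from the question. Express VioE-YFP with the minimal PTS1 tag from pRPL18B, alongside cytosolic VioA and VioB, and measure prodeoxyviolacein by HPLC against matched *pex5Δ* controls. That tag ordinarily leaves around a third of the control pigment, so improved import has room to show as a further drop.

Your western deserves a say only if, quickly quenched and quantified, it separates known fast and slow tags as imaging of the same cultures does. Keep the cassette if it raises the RFP ratio and reduces pigment, and omit it if neither moves while the control tags separate.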